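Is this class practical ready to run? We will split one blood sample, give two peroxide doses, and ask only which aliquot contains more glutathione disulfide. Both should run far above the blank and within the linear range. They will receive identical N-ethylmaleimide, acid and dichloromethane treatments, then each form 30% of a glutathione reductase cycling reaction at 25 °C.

A large share of extract can bring enough contaminant to slow an enzyme, as when inhibitors in DNA from cat faeces hide parasites from PCR. Indeed, dichloromethane extraction roughly halves cycling rates, probably through dissolved solvent, and octanol is the better choice when sensitivity matters.

To mislead you, though, the slowing would have to bury a weak signal, affect the aliquots unequally, or distort an absolute value. You want only the order of two strong signals prepared identically. Halve both, and the larger is still larger.

Go ahead with dichloromethane as planned. Neutralize the aqueous layers, record both slopes, subtract the blank, and report which is steeper.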